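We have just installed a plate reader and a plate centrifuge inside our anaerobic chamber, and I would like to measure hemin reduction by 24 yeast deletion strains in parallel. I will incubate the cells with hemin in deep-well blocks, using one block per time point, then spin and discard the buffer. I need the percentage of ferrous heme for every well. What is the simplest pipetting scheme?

Most people would dispense 40% pyridine reagent over all the pellets and read when the block was finished. Unfortunately, yeast exposed to that strength give a steadily increasing ferrous signal, likely from cell rupture. Values would run high, and pipetting order could masquerade as a phenotype.

You need two additions with a spin between them. First add 600 µL per well of deoxygenated 10% pyridine in 0.2 M NaOH, resuspend, and centrifuge after 1–2 minutes. Handle only as many wells as you can fit into that window. Next transfer 500 µL, without disturbing the pellets, into a second block holding 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH per well. The heme ends up in 20%, while the cells only ever meet 10%. Neither solution should contain ferricyanide.

Read aliquots in a sealed, pyridine-compatible plate, then repeat with dithionite. Calculate 100 times the before-to-after ratio of baseline-corrected A557, and compare strains by slope across time points.

This plate adaptation needs checking, especially because slower rotors prolong cell contact. Put the parent strain in the first and last wells, and confirm that they agree and stay flat on rereading.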